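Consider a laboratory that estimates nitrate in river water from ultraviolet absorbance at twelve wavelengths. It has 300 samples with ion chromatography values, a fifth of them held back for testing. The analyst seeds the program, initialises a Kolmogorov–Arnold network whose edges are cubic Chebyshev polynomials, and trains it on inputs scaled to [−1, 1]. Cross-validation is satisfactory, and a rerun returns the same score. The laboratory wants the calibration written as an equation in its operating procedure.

Data of this kind arise because nitrate and dissolved organic matter absorb in overlapping bands, so concentration must be inferred from several channels together. Training adjusts the curve on each network edge until the combined output matches the reference values.

When those curves are B-splines, obtaining an elementary formula requires a further search for a substitute function on each edge. That search can end very differently on identical reruns, and it calls for repeated extractions, each compared with its network.

Here every edge is already a polynomial, c₀ + c₁x + c₂(2x² − 1) + c₃(4x³ − 3x). Nothing has to be substituted, so a single export is sufficient.

Write out the trained coefficients at full precision and compose the layers, including any transformation between them. State the scaling, x = 2(A − min)/(max − min) − 1, where A is absorbance and the limits come from training. Clip and flag readings beyond those limits. Check the transcription against the software's predictions, evaluate the test samples once, and record the equation with its seed and test error.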